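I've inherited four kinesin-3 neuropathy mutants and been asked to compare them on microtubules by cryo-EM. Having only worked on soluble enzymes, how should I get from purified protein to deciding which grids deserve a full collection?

Get wild type working first, then collect only on grids whose pilot data show bound motor. I'd start with monomeric motor domains in AMP-PNP.

1. Check each protein by gel filtration and microtubule co-sedimentation, including a control without microtubules to catch aggregation.
2. Polymerize tubulin at about 5 mg/ml in BRB80 with 1 mM GTP at 37 °C, stabilize with taxol, then pellet and resuspend with 20 µM taxol. Keep microtubules at room temperature, since cold depolymerizes them.
3. Apply 2 to 5 µM microtubules to a glow-discharged holey grid for a minute. Wick, then apply 20 µM motor with 2 mM Mg-AMP-PNP twice, for 30 seconds each. Keep added salt low, and plunge from 22 °C and full humidity.
4. Screen for thin ice and several straight, separate microtubules per image. Tubulin gives a 40 Å layer line, and a strong 80 Å line indicates ordered decoration. A mutant that binds well but wobbles can give a weak line, so don't reject on that alone.
5. Process 100 to 200 movies, comparing density outside the wall in 2D averages with bare and saturated wild-type controls. Commit if classes show clear motors, most CTF fits beat 5 Å, and there are holes for a few thousand movies. Substantial density with a weak 80 Å line suggests disordered binding, which may be informative but reconstruct poorly. Confirm binding by co-sedimentation in the same nucleotide and buffer.

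If a mutant's density is low too, try more motor, less salt or apyrase treatment, bearing in mind that weak binding may be its defect. Whichever nucleotide state works, collect wild type in that state too.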